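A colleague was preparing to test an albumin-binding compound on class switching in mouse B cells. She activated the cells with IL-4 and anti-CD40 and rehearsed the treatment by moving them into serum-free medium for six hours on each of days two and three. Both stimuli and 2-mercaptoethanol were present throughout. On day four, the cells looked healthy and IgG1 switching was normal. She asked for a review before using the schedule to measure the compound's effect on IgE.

Add corticosterone or dexamethasone, starting at 100 ng/mL, to both serum-free incubations. Fetal bovine serum provides glucocorticoids that act directly on B cells to promote IgE switching, and two six-hour gaps are enough to lower the final IgE-positive fraction. Retaining the stimuli and reducing agent does not prevent this. Her rehearsal could not reveal the loss because IgG1 hardly responds to these gaps. Pure steroid replaces the missing activity without introducing protein that would bind her compound.

She should repeat the rehearsal with IgE staining, dividing each mouse's cells among continuous serum, unsupplemented gaps, and gaps with several steroid doses. Washes and solvent must match. From the IgE-positive percentages, recovery is (supplemented − unsupplemented) / (continuous serum − unsupplemented). She should pick a dose giving about one, since the starting dose is not optimized and excess steroid can push IgE above baseline.

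Compound and vehicle wells then receive that same dose. If mechanism matters, she should also include steroid-free wells, because the compound might work by blocking the steroid's contribution.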